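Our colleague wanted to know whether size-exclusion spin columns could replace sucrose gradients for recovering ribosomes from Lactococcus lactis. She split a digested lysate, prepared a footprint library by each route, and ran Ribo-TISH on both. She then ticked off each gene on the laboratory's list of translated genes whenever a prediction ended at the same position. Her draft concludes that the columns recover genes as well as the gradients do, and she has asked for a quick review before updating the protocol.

Rescore both libraries, requiring a gene and a single prediction to cover at least 70% of each other. However the ribosomes were collected, Ribo-TISH on bacterial data is liable to report mainly small pieces within genes. Every in-frame piece inherits the gene's stop codon, so the two preparations could tie on the present tally even if neither yielded many complete ORFs.

For each library, use coding coordinates in `bedtools intersect -u -s -f 0.7 -r -a reference.bed -b library_orfs.bed | wc -l`, and divide by the number of reference genes. Add runs at `-f 0.01` and `-f 0.9`, and tabulate all six sensitivities. A large loss between loose and strict settings points to truncation, which she should confirm by viewing the lost genes in a browser. The shared stop can stay as an additional frame check.

The 70% level is customary rather than proven best, so she should see whether her conclusion also survives at 90%. If both libraries give mostly fragments, she should repeat the comparison with a bacterial caller such as DeepRibo before judging the columns.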